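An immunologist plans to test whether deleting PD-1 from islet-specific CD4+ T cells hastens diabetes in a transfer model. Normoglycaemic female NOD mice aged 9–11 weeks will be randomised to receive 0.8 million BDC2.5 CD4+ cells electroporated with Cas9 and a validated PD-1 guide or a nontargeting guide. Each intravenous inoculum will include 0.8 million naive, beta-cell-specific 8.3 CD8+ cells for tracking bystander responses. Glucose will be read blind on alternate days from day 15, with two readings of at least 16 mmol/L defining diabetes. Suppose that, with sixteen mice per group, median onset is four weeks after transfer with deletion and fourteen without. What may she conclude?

Using a tracer population assumes that it reports on a response without driving it. That is safe for cells of irrelevant specificity, but 8.3 cells recognise the beta-cell antigen IGRP and can kill beta cells, so they could contribute to disease. However, both randomised groups receive the same number, so their presence alone cannot create the difference. The controls also indicate how much they do unaided. Onset fourteen weeks after transfer corresponds to 23–25 weeks of age, within the usual range for spontaneous diabetes in female NOD mice. The inoculum is evidently not driving disease fast enough to obscure the comparison. PD-1-deficient CD4+ cells may well act partly by helping the 8.3 cells, but that would be a route by which the deletion works.

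Transfer assays are also simplest in immunodeficient recipients, which never become diabetic unaided. These hosts already have variable insulitis, so some would develop diabetes early regardless. To explain the result, though, about half of the deletion group would have to be destined for onset by 13–15 weeks of age, with controls running ten weeks later. Such an imbalance is unlikely among randomised, normoglycaemic mice at sixteen per group. Background disease mainly means that the control median may reflect the host's own course, so it does not measure how long PD-1-sufficient donor cells take to cause diabetes.

Provided the full time-to-onset curves support the difference, with nondiabetic mice censored, she may conclude that deleting PD-1 in the transferred BDC2.5 cells hastens diabetes in this co-transfer model, bringing median onset forward by about ten weeks. Groups without 8.3 cells would be needed only for the further claim that the acceleration is independent of those cells.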